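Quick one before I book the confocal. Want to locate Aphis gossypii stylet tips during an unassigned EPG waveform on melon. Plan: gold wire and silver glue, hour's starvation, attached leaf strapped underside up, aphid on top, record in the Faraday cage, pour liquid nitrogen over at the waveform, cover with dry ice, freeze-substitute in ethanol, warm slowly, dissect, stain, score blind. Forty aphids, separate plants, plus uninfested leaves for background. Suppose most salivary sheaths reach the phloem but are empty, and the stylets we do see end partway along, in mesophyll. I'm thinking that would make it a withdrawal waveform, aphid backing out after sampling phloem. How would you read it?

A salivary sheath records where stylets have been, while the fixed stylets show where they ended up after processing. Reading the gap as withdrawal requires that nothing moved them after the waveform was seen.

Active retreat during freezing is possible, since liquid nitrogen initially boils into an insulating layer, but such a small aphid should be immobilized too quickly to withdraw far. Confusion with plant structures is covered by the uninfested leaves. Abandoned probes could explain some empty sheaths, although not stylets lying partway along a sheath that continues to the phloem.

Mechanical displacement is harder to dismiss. What force reaches the aphid between the last recorded signal and the freezing of the leaf? With the insect on top, it is the full stream of nitrogen, pushing on both body and wire. The phloem lies only a fraction of a millimeter down, so a small shove could drag the tips into mesophyll, and a larger one could remove them altogether. The hardened sheath would stay behind. That accounts for both observations, whereas natural withdrawal explains missing stylets poorly, since a probing waveform requires them to be in the leaf. More aphids or blind scoring would only reproduce the artifact.

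The cold therefore needs to reach the stylets without the stream hitting the insect. A thin melon leaf should freeze through quickly while serving as a shield.

Leave the waveform unassigned and repeat with the aphid hanging beneath the leaf. Fix its wire to a holder that turns with the leaf, invert gently once it grips, and pour onto the opposite, upper face while the waveform is still running. Some stylets may be lost even then, so use a small pilot to set the number of freezes before booking the confocal.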